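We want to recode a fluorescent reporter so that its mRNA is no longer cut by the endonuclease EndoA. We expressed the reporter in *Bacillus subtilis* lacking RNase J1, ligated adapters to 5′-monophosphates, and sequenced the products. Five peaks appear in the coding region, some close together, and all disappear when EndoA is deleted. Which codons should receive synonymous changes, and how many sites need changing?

Choosing codons requires the cut positions, so work out how a cut becomes a read.

Let c be the coordinate of the first nucleotide after the cut, called +1, with coordinates increasing along the RNA. EndoA leaves a hydroxyl there. Ligation requires a monophosphate, so c yields almost no reads.

In this strain, an unidentified activity removes two nucleotides and exposes a monophosphate. The first peak therefore falls at p = c + 2, which gives

**c = p − 2.**

Trimming can repeat. Guanosine at +6 is associated with a shift of 2 nt only, a pyrimidine with shifts of 2 and 4, and adenosine with additional shifts of 5 or more. Fragment stability may contribute to these patterns. Five peaks may thus represent fewer than five cuts, and editing under each could leave the real recognition sites intact.

The procedure follows from this.

1. Divide each position's count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Keep ratios above 7.5 with more than 10 reads per million coding-sequence reads.
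2. Inspect each cluster before merging it. Subtract two from its first peak and look for the EndoA motif around that position.
3. Confirm c by end-enriched sequencing with cDNA circularization, which detects ends regardless of phosphorylation.
4. Map the upstream fragment in a strain lacking the four known 3′ exonucleases, removing its 3′ or cyclic phosphate before ligation. It should end at c − 1, however many peaks follow.
5. Check that deleting EndoA removes the original ends as well as the shifted ones, after normalizing to local RNA abundance.

Count one site per confirmed cut, and choose synonymous changes that disrupt the motif spanning it. A successful edit should remove the whole associated cluster. Do not convert peak heights into cleavage efficiencies, because the fraction trimmed is unknown.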